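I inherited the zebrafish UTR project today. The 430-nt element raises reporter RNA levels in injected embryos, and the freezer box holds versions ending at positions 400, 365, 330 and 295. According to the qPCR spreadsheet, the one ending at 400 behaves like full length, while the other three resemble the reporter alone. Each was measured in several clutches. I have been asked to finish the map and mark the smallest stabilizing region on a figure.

My first impulse is to draw the line at 400, perhaps after injecting one more clutch. But what would another clutch tell me? If those three cuts leave part of an optional structure that tangles with the core, they will fail every time. They could be one problem seen three times.

So I need a predicted fold, and then shorter constructs. If a domain starts around 260, say, I should end constructs at 255, 248 and 240 so that none of it survives. Choosing an unpaired spot within it won't do. If the predictions disagree, I'll work inward every 20–25 nt.

I'll calculate (truncation − reporter alone)/(full length − reporter alone) and take my cutoff from the variation among controls. The line goes at the shortest version that reliably works, even with dead ones above it. I can stop when everything deeper fails, including removal of the next domain.

I shouldn't count on a rebound, since the evidence for them is thin. Without one, 400 stays. Either way, I still need the 5′ series and a construct trimmed at both ends before drawing the figure.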